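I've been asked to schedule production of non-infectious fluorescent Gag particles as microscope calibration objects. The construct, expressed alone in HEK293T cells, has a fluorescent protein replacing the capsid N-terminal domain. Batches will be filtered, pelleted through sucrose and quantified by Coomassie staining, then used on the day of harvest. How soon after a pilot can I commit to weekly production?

Most people would worry about storage, but same-day use disposes of that. My concern is that a bulk signal will stand in for one kind of object, and anything else producing it will be counted too. In dilute benzene-degrading cultures, nitrite can suggest degradation before any occurs, probably because microbes are using vitamins instead.

My band could similarly include Gag on membrane scraps, and I'd be supplying debris as standards. Gag missing this domain can give a strong pellet band without recognizable particles. I don't know whether our fusion will.

So the schedule must wait for electron microscopy. I'll fix pilot cells at 48 hours from independent transfections, beside full-length Gag and empty vector, and look in thin sections for buds and roughly 100 nm shells. If I see only patches, I'll image the pellet. Weekly production starts once I've seen particles.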